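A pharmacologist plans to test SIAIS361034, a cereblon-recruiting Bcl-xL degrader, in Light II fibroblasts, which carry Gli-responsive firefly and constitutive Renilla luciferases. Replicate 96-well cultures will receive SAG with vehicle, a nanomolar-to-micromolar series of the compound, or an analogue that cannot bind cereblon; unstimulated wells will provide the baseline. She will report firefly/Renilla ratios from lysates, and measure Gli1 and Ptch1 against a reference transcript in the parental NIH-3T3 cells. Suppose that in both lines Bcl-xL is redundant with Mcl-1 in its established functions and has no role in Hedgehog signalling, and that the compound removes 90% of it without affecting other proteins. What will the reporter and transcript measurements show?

Both measurements will show no Hedgehog inhibition. SAG will raise the firefly/Renilla ratio well above the unstimulated baseline, and the ratio will stay at about the SAG-plus-vehicle level across the degrader series. Gli1 and Ptch1 will likewise be induced normally in NIH-3T3 cells. The analogue that cannot bind cereblon will give the same flat response, so neither compound will yield an IC50.

SAG activates Smoothened, which leads to Gli activation and transcription of both the reporter and the endogenous target genes. Under the stated assumptions, Bcl-xL plays no part in this sequence, and the compound affects no other protein. Removing 90% of Bcl-xL therefore leaves the pathway intact. The analogue can still occupy Bcl-xL's binding groove, but that has no bearing on Gli activity either.

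Losing a survival protein might seem likely to kill or sicken the cells, lowering the readouts and imitating inhibition. That would require these fibroblasts to depend on Bcl-xL. Here Mcl-1 covers its established functions in both lines and is untouched by the compound, so pro-apoptotic proteins remain restrained and the cells should stay healthy. In addition, both readouts are normalised. A modest loss of cells would reduce firefly and Renilla together, and target and reference transcripts together, leaving the ratios largely unchanged. Toxicity is therefore not expected to produce an apparent inhibition, and raw Renilla values should remain steady.

The degrader will have done its biochemical job, and an immunoblot would show Bcl-xL falling with the active compound but not with the analogue. The reporter, Gli1 and Ptch1 will nevertheless all remain fully SAG-responsive.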